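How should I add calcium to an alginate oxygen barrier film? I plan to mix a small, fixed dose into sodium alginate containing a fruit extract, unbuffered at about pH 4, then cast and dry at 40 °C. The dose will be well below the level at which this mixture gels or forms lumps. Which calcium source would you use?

Premature gelling is the usual fear, but your dose stays below that threshold.

What catches my eye is a polymer sitting close to its pKa with nothing holding the pH. In that position, the ion accompanying a crosslinker can tip many binding sites into or out of their charged form.

Alginate binds calcium through carboxylates with a pKa around 3.5, much as pectin does. Calcium chloride acidifies pectin blends, so I suspect it could cost you some crosslinks and some barrier too.

In pectin, equimolar propionate or acetate raises the pH and can reduce oxygen permeance, probably by freeing more carboxylates for bridging. Even there labs disagree, and alginate needs its own check. Try 186 mg anhydrous calcium propionate per mmol of calcium, against 111 mg anhydrous chloride. Add each slowly as a solution, record the final pH, and confirm that both still spread. Choose propionate if replicate films show lower permeance times thickness at your working humidity.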